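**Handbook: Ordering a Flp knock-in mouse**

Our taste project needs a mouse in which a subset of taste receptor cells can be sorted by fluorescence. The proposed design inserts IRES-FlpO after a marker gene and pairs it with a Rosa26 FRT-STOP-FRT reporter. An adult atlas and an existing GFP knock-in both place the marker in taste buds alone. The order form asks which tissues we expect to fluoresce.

Answering "taste buds only" could overlook body-wide labeling, because Flp, like Cre, marks all descendants permanently. Tnfrsf17 is confined to antibody-secreting cells in adults, yet is transcribed in 4- to 8-cell embryos, and its constitutive Cre labels everything.

1. Inspect the marker at every stage from oocyte through early post-implantation, because adult GFP cannot reveal a past pulse.
2. If early transcripts appear, consider direct labeling or adult induction, since widespread recombination is possible, though unproven.
3. Compare several tissues in the first litter with Flp-negative littermates, because transcripts alone cannot establish recombination.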